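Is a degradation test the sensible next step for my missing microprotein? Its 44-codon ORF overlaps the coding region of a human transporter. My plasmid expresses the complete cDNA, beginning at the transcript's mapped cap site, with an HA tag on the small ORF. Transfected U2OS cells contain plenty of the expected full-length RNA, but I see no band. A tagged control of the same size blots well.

Your cDNA begins at the mapped cap site, so the native leader is already there. Internal ORFs trimmed to their Kozak context can be scanned past because they lose helpful upstream sequence, a penalty that can show with plasmids, lessen with mRNA delivery, and reverse in extracts. You removed nothing upstream, so go ahead.

Treat transfected cells with MG132 or vehicle for about four hours, then blot alongside a start-codon mutant. A start-dependent band appearing with inhibitor suggests proteasomal turnover. Another blank leaves both weak translation and other degradation routes open.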